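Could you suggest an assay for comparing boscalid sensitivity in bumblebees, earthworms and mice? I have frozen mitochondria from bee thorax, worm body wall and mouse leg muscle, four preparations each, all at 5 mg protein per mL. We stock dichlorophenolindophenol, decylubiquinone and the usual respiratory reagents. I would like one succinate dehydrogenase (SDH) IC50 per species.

Leave out decylubiquinone, which competes with boscalid and may inflate each species' IC50 differently. Measure succinate:cytochrome c reductase, which runs on the membrane's own quinone.

Dilute preparations to similar uninhibited SDH activity, since equal protein does not ensure this. Preincubate with 10 mM succinate, 1 mM cyanide and 3 µM rotenone, then boscalid at constant DMSO. Add 50 µM oxidized cytochrome c, follow 550 nm, subtract malonate-resistant rates and fit IC50s.

Repeat in every species with 20 mM glycerol-3-phosphate replacing succinate. This bypasses SDH but retains complex III, so a much higher IC50 implicates SDH.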